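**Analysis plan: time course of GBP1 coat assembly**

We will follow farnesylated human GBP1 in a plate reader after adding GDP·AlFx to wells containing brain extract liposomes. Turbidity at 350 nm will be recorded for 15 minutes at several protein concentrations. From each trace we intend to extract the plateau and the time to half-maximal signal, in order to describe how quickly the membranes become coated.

**Material.** We will use brain polar lipid, which activated GBP1 coats. Folch fraction I mostly yields free polymers, and these scatter light just as they pellet in a spin assay. Rising turbidity alone will therefore not count as coating.

**Controls.** Every protein concentration will have matched activated wells without liposomes. Liposome-only wells will supply the baseline. We will display the liposome-free traces separately, without subtracting them, because membranes change how much free polymer forms.

**Verification.** Because laboratories report different lipid preferences, we will examine our own endpoint samples and controls by negative-stain electron microscopy. An approximately 30 nm fringe along the vesicle contour will be scored as a coat. Discs of approximately 60 nm and their stacks will be scored as polymers.

**Decision rules.** If coats are absent but the control polymerizes, we will try fresh lipid. If both structures are absent, we will check farnesylation and activation. Where coats predominate, we will report plateaus and half-times as describing overall assembly ending in coats, and we will exclude polymer-dominated conditions from that analysis.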